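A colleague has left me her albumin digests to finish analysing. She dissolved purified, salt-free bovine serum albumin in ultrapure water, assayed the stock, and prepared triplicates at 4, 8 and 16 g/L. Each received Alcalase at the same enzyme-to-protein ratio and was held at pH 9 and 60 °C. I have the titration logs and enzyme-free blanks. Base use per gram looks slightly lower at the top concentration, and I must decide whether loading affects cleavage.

The albumin was salt-free and went into ultrapure water, which settles how I should read these runs. Had she used citrated plasma, each dilution would have carried its share of salts and anticoagulant, and even the weakest could have read well below what the protein can reach. I would then have wanted dialysed material and a fresh protein assay. Here there is essentially nothing for dialysis to remove, so I will analyse the logs as they are.

After subtracting each blank, I will compute the degree of hydrolysis as 100 × V × N / (m × α × h), taking V as base in mL, N as normality and m as grams of albumin. At her pH and temperature, α is 0.992. I will look up h, the peptide bond content in meq/g, for albumin itself.

Next I will plot the replicates and compare loadings by one-way analysis of variance. If the drop at 16 g/L holds up, I will report it as a loading effect, leaving the mechanism open. Otherwise I will report no detectable difference, with a confidence interval.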